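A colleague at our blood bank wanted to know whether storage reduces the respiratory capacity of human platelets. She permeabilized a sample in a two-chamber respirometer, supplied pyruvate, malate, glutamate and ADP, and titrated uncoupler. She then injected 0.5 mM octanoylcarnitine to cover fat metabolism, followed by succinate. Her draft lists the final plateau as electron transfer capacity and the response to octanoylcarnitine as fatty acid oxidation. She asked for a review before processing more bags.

Both entries need new measurements. In uncoupled platelets respiring on NADH-linked substrates, this dose of octanoylcarnitine can lower oxygen flux, so her final plateau may underestimate capacity. Such a late addition also cannot measure fatty acid oxidation capacity, and a fall would not show that storage had damaged that pathway.

She should split each sample between the chambers. The first gets pyruvate, malate, glutamate, succinate and ADP, with no octanoylcarnitine. Titrating uncoupler to the highest plateau then gives electron transfer capacity.

The second stays coupled and receives ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Fatty acid oxidation is the flux after cytochrome c minus the low-malate flux. She can add the remaining substrates and uncouple afterward, but should call that rate maximal only if it matches the first chamber.

Next, she should bring both chambers to an uncoupled state with succinate, glycerophosphate and rotenone, titrating again because platelets may need more uncoupler after glycerophosphate. Unequal rates may mean too little uncoupler. Equal rates cannot exclude inhibition of the NADH pathway, which rotenone blocks. Antimycin goes in last to give the background. If uncoupled capacity falls clearly below the ADP-stimulated rate, she should look for inhibition, drift or incorrect uncoupler dosing.

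The evidence for this inhibition is thin, and its size and mechanism are unknown. In a pilot, she should inject octanoylcarnitine at the uncoupled plateau and calculate 1 − (flux after/flux before), using readings close to the injection with the antimycin background subtracted from both. A vehicle injection will show how much is drift.

If a sample fills only one chamber, she should read capacity before any octanoylcarnitine. Getting both endpoints from that chamber requires validating early addition in a few paired runs.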